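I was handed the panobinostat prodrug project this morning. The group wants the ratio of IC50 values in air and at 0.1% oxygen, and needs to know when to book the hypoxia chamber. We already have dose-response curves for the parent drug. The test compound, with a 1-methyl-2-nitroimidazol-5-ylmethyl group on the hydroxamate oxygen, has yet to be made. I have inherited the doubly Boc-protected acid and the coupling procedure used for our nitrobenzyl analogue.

The booking depends on having compound, and I can't reuse that coupling because the nitroimidazolylmethyl hydroxylamine is unstable. I'll make the Boc-protected hydroxamic acid first, using carbonyldiimidazole and hydroxylamine hydrochloride. Then I'll deprotonate it with NaH in dry DMF (−5 °C, 20 minutes), add the chloromethyl nitroimidazole, a potent alkylator, and allow 18 hours at room temperature. Runaway risk means small batches and no heating. With both drug nitrogens protected, I expect 70–85% O-alkylation. I'll book once the deprotected product shows no free panobinostat by HPLC, since traces would shrink our ratio.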